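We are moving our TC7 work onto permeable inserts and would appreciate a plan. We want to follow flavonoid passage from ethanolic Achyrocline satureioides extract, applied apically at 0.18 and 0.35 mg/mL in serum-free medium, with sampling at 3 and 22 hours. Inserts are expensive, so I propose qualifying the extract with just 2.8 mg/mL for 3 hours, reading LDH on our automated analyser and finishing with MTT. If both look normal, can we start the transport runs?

That test could approve doses that damage your monolayers. On TC7 cells, this extract reads like untreated medium at a high dose, yet causes detergent-like leakage four to eight times lower. By 22 hours, leakage begins about fourfold lower again. The 3-hour MTT signal stays high despite damage.

Spend your inserts on twofold dilutions from 2.8 to 0.044 mg/mL, including both working doses, at both times. Dilute in the stock solvent and add equal volumes to phenol red-free medium. Include medium-only, vehicle and full-lysis inserts. Percentage release is 100 × (treated − vehicle) / (lysis − vehicle).

The reversal's cause is unsettled, so run two checks that need no inserts. Estimate precipitation from the drop in cell-free absorbance at 370 nm after a 4-minute low-speed spin. Then give the analyser equal lysate portions mixed with each dilution or vehicle. If extract lowers the signal, change to dye exclusion.

For each time, find the lowest dose exceeding 10% release, diluting further if the bottom dose fails. Transport only tested doses below it, and monitor leakage in those inserts too.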